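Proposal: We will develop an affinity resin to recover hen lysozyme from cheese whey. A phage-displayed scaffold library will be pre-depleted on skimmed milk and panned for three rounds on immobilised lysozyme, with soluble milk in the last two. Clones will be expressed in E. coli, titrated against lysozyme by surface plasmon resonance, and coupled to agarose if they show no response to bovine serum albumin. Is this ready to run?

Review: The plan relies on the blocker to remove unwanted clones, yet the blocker contains a structural relative of the target, and nothing later tests whether removal worked. Binders to a surface shared by two relatives can come through such a selection. The reason is unsettled: other components may hide the relative, or its purified, immobilised form may have a different conformation.

Here the relative is α-lactalbumin, which has lysozyme's fold despite its opposite net charge and under 40% sequence identity. Lysozyme binders that have been depleted on milk and panned in it can bind α-lactalbumin as tightly as their target while ignoring albumin. How often is unknown, but your screen would pass them, and whey is so rich in α-lactalbumin that the resin could fill with the wrong protein.

Please amend the plan before starting. Run phage ELISA on lysozyme and milk-only wells after every round, since high background may signal cross-reactive clones. Make purified bovine α-lactalbumin the first specificity control, noting whether it is calcium-depleted. Titrate it and lysozyme in twofold steps from about 0.08 to 10 µM, with one orientation and fitting model, and include the parent scaffold. Couple only clones with a large Kd(α-lactalbumin)/Kd(lysozyme). If none qualifies, consider another blocker and counter-selection on purified α-lactalbumin, then measure again.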